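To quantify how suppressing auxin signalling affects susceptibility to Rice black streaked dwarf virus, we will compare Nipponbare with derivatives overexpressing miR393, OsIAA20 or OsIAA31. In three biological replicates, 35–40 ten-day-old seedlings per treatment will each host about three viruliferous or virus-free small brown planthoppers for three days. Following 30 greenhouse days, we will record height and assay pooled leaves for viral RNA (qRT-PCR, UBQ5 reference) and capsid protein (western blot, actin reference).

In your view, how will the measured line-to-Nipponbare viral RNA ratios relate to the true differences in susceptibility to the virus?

Viral RNA in pooled leaves reflects both the fraction of plants infected and how much virus they accumulate, so it measures overall susceptibility provided exposure is comparable.

Auxin interacts with defence signalling, which raises the question of whether planthoppers survive differently on the modified lines. To distort the ratios greatly, insects would have to die or stop feeding before transmitting. Here they have three days on tender seedlings, while transmission can occur within hours and survival differences usually build over days. Nipponbare is already a suitable host, leaving little room for better survival. Using three insects also buffers losses. As a rough illustration, if each transmits with 50% probability, losing one per plant at the very start lowers infection from 88% to 75%, less than a 1.2-fold change. Virus levels within infected plants 30 days later depend mainly on replication and spread.

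The ratios should therefore track the direction and approximate size of the true susceptibility differences, within replicate variation, with capsid protein and stunting relative to virus-free controls providing corroboration.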